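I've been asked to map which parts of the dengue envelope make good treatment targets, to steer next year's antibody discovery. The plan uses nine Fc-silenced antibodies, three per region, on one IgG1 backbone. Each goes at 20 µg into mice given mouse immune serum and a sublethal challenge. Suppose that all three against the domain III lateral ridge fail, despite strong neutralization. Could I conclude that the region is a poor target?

I'd be assigning a property to one party from the outcome of an encounter between two. If the other party never varies, its peculiarities get written into every result and look like general rules.

What never varies here is the serum. A treatment probably has to outcompete the enhancing antibodies, so a good epitope may just be one that is well placed against that particular mixture. People make a different mixture from mice. I couldn't deduce the direction of the error from that alone, but the little evidence available says that failures against mouse serum can be successes against human serum. My map could steer a year's work away from a usable region.

So I could conclude only that these three fail against this serum. To rule out a target I need human enhancers. I'll request primary-infection sera from at least two donors, avoiding the challenge serotype, and draw a separate map for each. First I'll measure how far each antibody suppresses that serum's peak enhancement on K562 cells, since this compares epitopes better than neutralization or avidity does. Then I'll pilot each serum's dose and test all nine in mice, with nonbinding and protective controls. The region stays on our list unless it fails against the human sera.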